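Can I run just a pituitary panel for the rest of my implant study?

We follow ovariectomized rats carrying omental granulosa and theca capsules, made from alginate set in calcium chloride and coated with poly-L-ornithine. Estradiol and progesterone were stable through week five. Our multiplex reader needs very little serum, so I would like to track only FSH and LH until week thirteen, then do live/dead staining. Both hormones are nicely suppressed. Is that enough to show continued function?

The detail that matters is your calcium chloride bath, because your steroid measurements would end just before such capsules can start losing estradiol output, around days 40-60. Your panel could miss this entirely. FSH and LH can stay low, with inhibin perhaps helping to restrain FSH. Progesterone can also hold, and you may retrieve unbroken capsules with mostly live cells and hardly any fibrosis.

Reserve serum for estradiol every week until day 90, alongside the other hormones. You need your own curve because experience varies between labs and nobody knows why. Coated omental capsules can fade, whereas uncoated calcium beads under the skin can keep working for twelve weeks.

Plot each rat's values after day 40 against ovary-intact and empty-capsule controls. If estradiol slides while progesterone stays flat, suspect the gel ahead of luteinization, and stain explants with von Kossa. Next time, run matched calcium and strontium groups. Strontium may prevent the slide and visible calcification, though support is limited and the mechanism is unproven. If both groups fade or progesterone climbs, investigate cell loss, oxygen supply and luteinization.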